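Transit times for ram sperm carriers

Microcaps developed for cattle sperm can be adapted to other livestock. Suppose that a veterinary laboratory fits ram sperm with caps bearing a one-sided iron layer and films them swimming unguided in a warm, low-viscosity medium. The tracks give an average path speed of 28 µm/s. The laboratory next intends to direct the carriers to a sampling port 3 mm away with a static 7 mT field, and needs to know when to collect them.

The essential step is to measure speed with the steering field on. Dividing distance by unguided speed gives 107 seconds, but a flagellum adjusts to constraints on the head, and this can be as important as the cap's drag. Capped bull sperm can move roughly 60% faster in such fields without beating more often, probably because restricted yaw alters the shape of the stroke.

Borrowing that gain suggests 45 µm/s and arrival in about 67 seconds. The evidence is sparse even for cattle, so the ram value must be established directly.

Acquire three-second sequences at about 500 frames per second, both at zero field and at 7 mT. Obtain path speed, v, after smoothing over 0.1 seconds, and frequency, f, from the oscillation of flagellar curvature. If v/f rises while f holds steady, ram cells show the same pattern. Verify that an individual speeds up and slows down as the field is switched, and exclude pulling by observing unoccupied caps.

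Collection time is then 3,000 µm divided by the guided rate of advance toward the port. On helical tracks, this rate is lower than v.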